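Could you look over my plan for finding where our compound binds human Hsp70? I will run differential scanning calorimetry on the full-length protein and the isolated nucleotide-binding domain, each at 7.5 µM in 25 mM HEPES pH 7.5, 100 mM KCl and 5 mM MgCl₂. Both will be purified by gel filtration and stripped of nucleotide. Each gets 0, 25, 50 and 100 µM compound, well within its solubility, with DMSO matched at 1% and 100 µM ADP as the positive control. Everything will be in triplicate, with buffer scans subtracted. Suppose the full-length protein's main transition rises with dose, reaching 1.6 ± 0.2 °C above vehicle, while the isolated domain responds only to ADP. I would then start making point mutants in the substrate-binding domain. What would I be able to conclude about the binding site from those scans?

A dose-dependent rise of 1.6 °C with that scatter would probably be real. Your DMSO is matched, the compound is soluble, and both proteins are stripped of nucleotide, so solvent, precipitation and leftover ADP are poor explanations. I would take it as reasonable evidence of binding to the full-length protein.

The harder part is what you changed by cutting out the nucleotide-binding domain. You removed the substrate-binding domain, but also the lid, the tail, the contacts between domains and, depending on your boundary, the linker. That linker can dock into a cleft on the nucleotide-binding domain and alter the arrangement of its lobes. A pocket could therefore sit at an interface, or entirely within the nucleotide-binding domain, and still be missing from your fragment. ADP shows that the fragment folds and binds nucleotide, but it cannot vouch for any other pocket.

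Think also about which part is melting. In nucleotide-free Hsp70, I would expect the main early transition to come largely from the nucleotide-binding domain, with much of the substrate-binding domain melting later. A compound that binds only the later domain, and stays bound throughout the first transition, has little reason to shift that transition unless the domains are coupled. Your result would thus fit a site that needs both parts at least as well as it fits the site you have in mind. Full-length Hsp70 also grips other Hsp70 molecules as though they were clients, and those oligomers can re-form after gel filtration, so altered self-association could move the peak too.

Before choosing among locations, though, does this shift require a specific site at all? It is only 1.6 °C, with compound in thirteenfold excess. The domain you removed is built to hold hydrophobic peptides, so it could also collect small molecules weakly at several places, much as it might a detergent. That could be reproducible, rise with dose and vanish on truncation. You could therefore report a domain-dependent interaction, but the scans would not establish a specific site anywhere.

Hold off on the mutants, and run both constructs with a mild detergent such as CHAPS at the same concentrations as your compound. Results with detergents are mixed, with melting temperatures moving either way, so you need to measure this background yourself. A matching pattern would mean the scans cannot distinguish your compound from nonspecific sticking.

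Then test for saturation by surface plasmon resonance, with ADP as the positive control. Only if the response plateaus at a plausible stoichiometry is it worth sorting out the linker, interface and oligomers, and then choosing residues.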